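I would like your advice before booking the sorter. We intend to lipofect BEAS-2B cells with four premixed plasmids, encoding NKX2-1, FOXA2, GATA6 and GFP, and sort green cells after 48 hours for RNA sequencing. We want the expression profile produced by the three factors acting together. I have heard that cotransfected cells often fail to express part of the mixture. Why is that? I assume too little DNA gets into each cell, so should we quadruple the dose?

I would not quadruple it. A day after unoptimized lipofection of A549 cells, only about a third of expressing cells show all four plasmids, and four times the DNA and lipid leaves that share no better. Total uptake is not the shortage: even non-expressing cells average thousands of copies, though these need not be nuclear. The actual reason is unsettled. Faint expression might make some cells look incomplete, but that is only a candidate explanation.

Your cells and timing differ, so measure your own share before sequencing what could be a mixture of factor combinations. Add eCFP, mOrange and mCherry reporters to the respective factor plasmids, and transfect 2 µg in total per million cells. Unmix with single-plasmid samples, and place each gate using a sample lacking just that plasmid. At 48 hours, find the fraction of green cells carrying all three other colors.

I cannot promise that stricter sorting will improve the profile, so keep the GFP sort if that fraction satisfies your purity requirement. Otherwise, scale up the culture and collect cells positive for every reporter.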